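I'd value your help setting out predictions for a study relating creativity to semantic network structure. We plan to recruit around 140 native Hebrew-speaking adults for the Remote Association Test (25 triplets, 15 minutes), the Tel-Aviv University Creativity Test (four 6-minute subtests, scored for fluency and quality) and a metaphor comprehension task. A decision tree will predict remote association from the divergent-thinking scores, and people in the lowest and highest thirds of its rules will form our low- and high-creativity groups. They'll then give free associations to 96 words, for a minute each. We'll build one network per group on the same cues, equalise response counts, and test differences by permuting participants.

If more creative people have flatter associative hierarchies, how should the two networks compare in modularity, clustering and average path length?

The high-creativity network should have lower modularity and a shorter average path length. I would also predict somewhat higher clustering, but make that a secondary hypothesis.

A steep associative hierarchy concentrates responses on a few dominant associates, so cues overlap mainly with others in the same category. A flatter hierarchy gives more weight to remote associates, allowing cues from different categories to share responses. More links then cross community boundaries, which lowers modularity. Those same links act as shortcuts, reducing the number of steps between distant concepts. The low-creativity network should look more compartmentalised, with longer routes between its communities.

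Clustering follows less directly. It rises if broader associations connect a word's neighbours to each other, but it can stay level or fall if distant links replace local ones, especially when both networks have the same number of edges. Higher clustering with shorter paths would give the stronger small-world structure usually proposed for creative thinkers, but similar clustering would not count much against flatter hierarchies.

The natural worry is that people selected partly for fluency will simply give more associations, making their network look different through better sampling alone. Your design deals with that by equalising response counts, and using the same cues fixes network size. Permuting participants is also the right test, since it asks how large a difference arises between arbitrary groups of these people. Repeat the equalisation and network construction within each permutation, using the same edge rule for both groups.

For the preregistration, you could write: "Relative to the low-creativity group, the high-creativity group will show lower modularity and shorter average path length and, secondarily, a higher clustering coefficient." With roughly 45 people per group, report each difference alongside its permutation distribution so that readers can judge its size.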